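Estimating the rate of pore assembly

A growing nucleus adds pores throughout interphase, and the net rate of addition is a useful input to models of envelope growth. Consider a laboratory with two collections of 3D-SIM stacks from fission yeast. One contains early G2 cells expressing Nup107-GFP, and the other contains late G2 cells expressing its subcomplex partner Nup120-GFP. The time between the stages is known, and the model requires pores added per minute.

A pore count arises when software repeatedly records the brightest voxel and masks its surroundings until it reaches a cutoff. The resulting tally depends reproducibly on which nucleoporin carries the label, even among equally bright members of one subcomplex. Subtracting one collection from the other would thus treat a marker offset as assembly.

Instead, image both stages in one strain within each experiment. Using mean counts N and the early cells as the control, calculate

fractional gain per minute = (N_late / N_early − 1) / elapsed minutes.

Repeat with independent cultures. Then give the second strain its own early baseline and compare the fractional gains, since trends transfer between markers better than counts do.

For pores per minute, first divide each count by the fraction recovered from simulated nuclei of matching size, density, blur and noise. Expect roughly 10–30% losses at 4–7 randomly placed pores per square micrometer, and more with clustering. Subtract the corrected counts and divide by time. This rate remains specific to its marker, so run the model with each marker's estimate.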